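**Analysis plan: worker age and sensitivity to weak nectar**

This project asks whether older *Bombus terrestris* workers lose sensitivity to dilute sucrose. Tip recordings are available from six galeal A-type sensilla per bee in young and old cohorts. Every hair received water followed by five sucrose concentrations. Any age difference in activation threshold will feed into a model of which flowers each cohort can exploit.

Both cohorts will be represented solely by sensilla 1–3, numbered from the tip. Sensilla 4–6 produce more water-evoked spikes, which are inseparable from the main sugar neuron's output. Because solutes suppress this activity, neither subtracting water counts nor adding position as a covariate removes it. The error need not cancel between cohorts: an age difference in water firing could masquerade as altered sugar sensitivity.

Support for the positional pattern is limited, so we will inspect both cohorts' water traces and lock the selection before opening the sucrose files.

Counts will cover 0.1–1.1 seconds after the contact artifact, less the extra spikes in doublets under 2.5 ms. Within each cohort we will fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, using categorical concentration and a distribution supported by residuals. Each threshold will be bracketed by the first step significantly above water after Holm correction and the preceding step. A joint model will test the age-by-concentration interaction, since differing brackets alone do not establish an age effect. The foraging model will treat these as sensory values requiring behavioral validation.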